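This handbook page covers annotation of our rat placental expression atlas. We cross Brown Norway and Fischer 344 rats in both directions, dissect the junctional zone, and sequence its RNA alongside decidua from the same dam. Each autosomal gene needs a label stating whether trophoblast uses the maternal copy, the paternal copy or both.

1. Subtract the Brown Norway allele's share when paternal from its share when maternal, which cancels strain effects.
2. Compute r as decidual over junctional zone expression. Fit bias ≈ c × r on biallelic genes to estimate contamination c, then subtract c × r throughout. This removes only average decidua.
3. Keep significant, replicated absolute scores of 0.4 or more. Drop genes with r above 3 and blood-enriched novelties. Retest new maternal hits at 0.7 with the highest c, because dissections vary.
4. Compare with validated genes. Mostly maternal novelties far from parent-specific methylation suggest carryover.
5. **Label every new maternal hit "unresolved," however strong.** Maternal cells touching invading trophoblast travel with our samples but are diluted in whole decidua. Their genes can pass all these filters while the overall ratio reads 50:50.
6. Localize those transcripts in situ. Maternal border staining makes the ratio uninterpretable, even if trophoblast also stains.
7. Assign "maternal" only after demonstrating bias in cultured or genotype-verified trophoblast. Paternal hits are exempt because maternal cells cannot produce them.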